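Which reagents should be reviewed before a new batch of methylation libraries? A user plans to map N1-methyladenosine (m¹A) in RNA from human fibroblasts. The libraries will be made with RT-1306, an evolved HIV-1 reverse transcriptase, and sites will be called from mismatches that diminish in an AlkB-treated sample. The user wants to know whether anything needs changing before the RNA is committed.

No change is needed. The reason to reconsider an HIV enzyme arises in m³C mapping, where ProtoScript II is the default because it stops less than HIV-1 reverse transcriptase on synthetic m³C RNA and gives at least comparable mutation rates. That preference is specific to the modification. Your target is m¹A, which RT-1306 is already known to read through while leaving mutations.

Keep RT-1306 under its established conditions, calculate non-A calls over coverage at each adenosine, and call the reproducible sites that lose signal after demethylation.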